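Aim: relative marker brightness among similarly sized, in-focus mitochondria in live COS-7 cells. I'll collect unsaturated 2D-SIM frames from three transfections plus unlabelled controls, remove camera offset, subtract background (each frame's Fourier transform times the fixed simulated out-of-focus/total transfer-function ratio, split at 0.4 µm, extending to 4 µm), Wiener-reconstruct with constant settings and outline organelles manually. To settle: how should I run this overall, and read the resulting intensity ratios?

The first consideration is whether background subtraction treats bright and dim mitochondria differently. Multiplying a Fourier transform by a fixed ratio and subtracting the result is a linear operation, as is Wiener reconstruction with fixed parameters. Doubling an object's fluorescence therefore doubles its output. The filter does weight different sizes and depths differently, but similarly sized, in-focus organelles share nearly the same factor, which cancels in a ratio. An imperfect simulated transfer function leaves some haze or a negative halo, which should matter mainly for dim objects beside bright neighbours. Offset removal preserves proportionality, provided that the software does not subsequently clip negative values or rescale each image.

The label and illumination can also do more than report abundance. A transfected fluorescent protein may respond to local pH or disturb mitochondria when overexpressed, while excitation bleaches it and can cause swelling. To distort ratios, these effects must differ appreciably between the organelles compared. That is unlikely in the first frames from healthy, moderately expressing cells in warm, buffered medium. The unlabelled controls will show whether autofluorescence is appreciable beside the dimmest mitochondria.

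The plan is sound as it stands. Keep power, exposure and reconstruction settings fixed, retain floating-point output, and use early frames of well-separated mitochondria that have not visibly moved during acquisition. Work in the evenly illuminated centre of the field or apply a flat-field correction. Outline by one consistent rule, measure mean intensity, and express each organelle relative to others in the same cell before summarising by transfection, since differences between cells largely reflect expression level. A ratio of two can then be read as approximately twice the marker fluorescence, though not as an absolute molecule count.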